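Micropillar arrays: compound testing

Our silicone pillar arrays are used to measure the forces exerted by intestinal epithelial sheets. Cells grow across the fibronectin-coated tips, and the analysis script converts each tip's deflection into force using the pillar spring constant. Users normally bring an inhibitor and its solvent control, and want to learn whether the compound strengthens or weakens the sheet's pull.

Test compound and solvent at both about 80% coverage and full closure.

1. Run all four conditions together, because control force can fall severalfold at closure, reversing a comparison with unchanging treated cells.
2. Set coverage through seeding, so that culture time and exposure stay equal.
3. Calculate ln(treated/control) from cell-covered pillars separately for each state, because pooling can cancel opposite effects. Estimate the difference across independent experiments.
4. Plot absolute force against coverage, because ratios hide which group changed. Evidence for reversal is sparse, so check it in your line.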